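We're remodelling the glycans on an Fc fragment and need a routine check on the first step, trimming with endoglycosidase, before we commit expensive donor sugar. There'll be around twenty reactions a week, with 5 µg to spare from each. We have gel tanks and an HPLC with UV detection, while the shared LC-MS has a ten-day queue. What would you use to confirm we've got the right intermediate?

I'd use reducing SDS-PAGE for every reaction, compared against a reference batch of trimmed Fc that you've verified once by LC-MS. The gel tells you whether trimming is complete, while the mass establishes that your enzyme and conditions leave the GlcNAc acceptor you need.

Load 1 to 2 µg per lane on a 12% gel, run it well down and stain with Coomassie. Each chain, at roughly 25 to 32 kDa, should drop by about 1 to 2 kDa. Include starting material, your verified reference and a 90:10 mixture of trimmed and untrimmed Fc, which shows whether that gel can detect an incomplete reaction. Commit donor when the sample matches the reference with no visible upper band. Otherwise, add fresh enzyme and incubate longer.

Submit the reference now and freeze plenty of single-use aliquots. While you wait, you can run it beside PNGase F-treated starting material, since even one GlcNAc can slow a band slightly. A reproducibly higher band supports a retained acceptor, but Fc may not resolve that finely, so co-migration is inconclusive. Repeat the MS when the Fc source or enzyme changes.

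Other checks are better in particular cases:

- If you need a numerical release limit, use wide-pore amide HILIC on your HPLC, with an acetonitrile and water gradient containing 0.1% TFA and detection at 214 nm. It separates glycosylated from trimmed Fc using a microgram or two, but takes some development.
- If a faint upper band persists, try a concanavalin A blot. EndoS works poorly on high-mannose glycans, so a strongly reactive remnant suggests switching to EndoS2.
- If you also remove core fucose, use LC-MS to establish those conditions, because a gel can't reliably show that a 146 Da loss is complete.

Before adding donor, remove the trimming enzyme by Protein A purification with thorough washing, or use an immobilised version. Even traces too faint to see on the gel can hydrolyse both your oxazoline donor and the remodelled product.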